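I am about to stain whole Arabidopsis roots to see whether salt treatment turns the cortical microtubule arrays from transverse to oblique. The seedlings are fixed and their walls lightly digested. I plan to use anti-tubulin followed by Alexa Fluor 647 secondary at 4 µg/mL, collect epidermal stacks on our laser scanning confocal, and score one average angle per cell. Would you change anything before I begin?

Go ahead at 4 µg/mL. That amount becomes a concern when whole roots are imaged by dSTORM, because background and simultaneous blinks defeat single-molecule fitting. The suggested remedy, roughly 0.04-0.1 µg/mL, has a mixed record across labs, so test it if you ever switch. You are using a confocal, which rejects out-of-focus light and needs no isolated emitters. Such dilution would simply cost you signal. Include a control without primary, avoid detector saturation, image both groups with identical settings, and measure angles relative to the root axis.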